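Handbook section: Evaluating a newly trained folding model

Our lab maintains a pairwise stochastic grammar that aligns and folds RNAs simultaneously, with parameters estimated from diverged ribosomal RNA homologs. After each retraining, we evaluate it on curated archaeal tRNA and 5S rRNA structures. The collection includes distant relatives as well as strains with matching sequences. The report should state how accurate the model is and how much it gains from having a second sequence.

Most people first align each RNA to itself and call that the single-sequence baseline. That can exaggerate the gain, because self-comparison may add false pairs, apparently by making loops look as conserved as stems.

1. Train the parent single-sequence grammar on the same structures, so that training data cannot explain any difference.
2. Fold every target alone, with itself and with a homolog of 55–80% identity. Score only the target to keep the runs comparable.
3. Report sensitivity (correct/reference pairs) and positive predictive value, or PPV (correct/predicted pairs). This step matters most, since self-comparison can preserve sensitivity while costing some five to ten points of PPV.
4. Calculate sensitivity/PPV, which counts predictions per reference pair. A rise with steady sensitivity indicates overcalling, whereas a large sensitivity loss calls for checking the code.
5. Bin results by identity, because evidence across grammars is limited and our useful range may differ.
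6. Quote gains against the true single-sequence run, and use that grammar whenever only identical partners exist, since they contribute no covariation.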